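A short greasy segment beside a receptor's membrane anchor can nearly abolish antibody binding when the receptor's outer portion is displayed on yeast. Trim it away and binding improves, probably because less protein clumps inside the cell. A longer construct can therefore hide abilities that a shorter one reveals.

**Exercise**

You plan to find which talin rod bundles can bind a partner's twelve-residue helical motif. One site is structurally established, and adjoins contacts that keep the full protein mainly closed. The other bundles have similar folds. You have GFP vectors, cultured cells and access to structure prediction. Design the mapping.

**Solution**

Here too, the parts are packed into a whole that may suppress them. Talin's closed fold takes the place of the greasy segment, though it probably acts by covering sites. Mapping by deletion could therefore make a real site look irrelevant, or even inhibitory.

Wild type may give a low, masked signal, and removing the established site can increase recovery, probably because other bundles become accessible. Test the bundles outside the full protein. Model the motif against each with AlphaFold Multimer, first checking that a known binder and non-binder separate. Then pull down the partner with short fragments covering the established site, the best candidates and a predicted non-binder. Leave out the dimerisation domain, which might recruit endogenous talin.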